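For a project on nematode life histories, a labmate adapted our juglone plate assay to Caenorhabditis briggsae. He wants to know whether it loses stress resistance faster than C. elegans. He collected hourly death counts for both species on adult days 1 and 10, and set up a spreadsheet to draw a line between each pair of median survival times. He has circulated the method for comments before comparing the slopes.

Each slope could blend an early gain with a later loss. In C. elegans, acute juglone resistance can be highest around day 3 and so low on day 1 that old adults do better. Whether C. briggsae behaves similarly needs testing, and different peak ages alone could look like different rates of aging.

He should first pilot days 1, 3, 5, 8, 10 and 12 in both species, timed from each one's final molt. Even for C. elegans, laboratories disagree on the early trend, so he cannot borrow a peak age. He should then expose staggered cohorts to a single fresh plate batch, with twenty worms per group in at least three biological replicates. For each species, the rate of loss is the fractional drop from its own peak median divided by the days elapsed since that peak.

Paraquat and heat assays will show whether the species difference extends beyond juglone. Unequal uptake is possible but untested, and an early rise may represent better defenses, so he should report that rise too and repeat any surprising result.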